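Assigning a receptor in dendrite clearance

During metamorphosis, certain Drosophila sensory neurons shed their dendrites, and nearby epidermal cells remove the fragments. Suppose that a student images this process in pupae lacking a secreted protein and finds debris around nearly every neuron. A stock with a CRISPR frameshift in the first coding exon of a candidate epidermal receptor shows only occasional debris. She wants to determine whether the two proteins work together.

Comparing these phenotypes measures the genes' contributions only if both proteins are absent. An early frameshift can be bypassed by another promoter, alternative splicing or a downstream start codon. The shortened receptor may clear most debris, making an essential gene seem dispensable.

The student should map the edit onto every isoform and blot early pupal epidermis with an antibody able to recognize the shorter products. Wild type and, where available, a confirmed null serve as controls. Unless this establishes complete loss, her next reagent should be a deletion of the coding region, itself checked for protein.

She then images the deletion, the frameshift, the secreted protein's null and wild type at the same pupal age, recording how many neurons retain debris and how much. A second membrane marker and epidermal rescue guard against labeling and background effects.

Equivalent nulls support one pathway, although binding and co-receptors remain open questions. Only a persistently milder null warrants seeking a redundant receptor. How much a leaky allele conceals varies with the gene and process, so it must be measured directly.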